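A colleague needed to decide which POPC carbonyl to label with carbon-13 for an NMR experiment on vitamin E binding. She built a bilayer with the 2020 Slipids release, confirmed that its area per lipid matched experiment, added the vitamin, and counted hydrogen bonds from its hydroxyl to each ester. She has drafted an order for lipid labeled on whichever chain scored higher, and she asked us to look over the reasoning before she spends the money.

The order should wait. That release improves glycerol order but levels the two esters, which could bias her ranking, and the area will not reveal it. She should run pure POPC with both the original and updated parameters, compare upper-chain order with NMR, and look for spurious gaps above 0.02 between paired hydrogens at sn-1 C2 and C3. The sn-1 ester should also lie deeper than sn-2 beyond block-averaged uncertainty. Expect these checks to favor the original. Effects on solutes are untested, so she should recount hydrogen bonds under both before buying.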